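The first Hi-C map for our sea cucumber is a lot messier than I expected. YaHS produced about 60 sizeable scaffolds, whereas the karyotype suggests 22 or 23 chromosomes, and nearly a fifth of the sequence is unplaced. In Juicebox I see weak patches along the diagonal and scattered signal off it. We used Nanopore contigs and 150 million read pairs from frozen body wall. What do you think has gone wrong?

I suspect unpurged haplotigs, as sea cucumbers are very heterozygous. Reads mapping to both copies get filtered out, leaving weak patches and unplaced sequence. Check for high BUSCO duplication, an oversized assembly and half-depth Nanopore coverage in those patches. If present, run purge_dups, remap and rerun YaHS.

Next likeliest is a weak library, since body wall is collagen-rich and poor in nuclei. Run pairtools stats, ideally after purging. Heavy duplication, or under roughly 15% of unique pairs linking sites over 10 kb apart within contigs, is worrying, although short contigs lower that figure. In that case, remake it from gonad or muscle, preferably from the same animal, rather than sequencing deeper.

If both pass, look for misjoins at sharp diagonal breaks and curate in Juicebox, where 60 scaffolds is manageable.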